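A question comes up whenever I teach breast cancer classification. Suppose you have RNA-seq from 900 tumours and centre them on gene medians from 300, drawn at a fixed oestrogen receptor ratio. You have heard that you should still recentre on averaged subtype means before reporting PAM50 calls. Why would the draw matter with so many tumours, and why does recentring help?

Some tumours sit almost exactly between two centroids, so even a slight reference shift changes the winner. Redraw your 300 and about 5% of calls change. Recentring lowers that to about 1–2%. Whether it helps through weighting subtypes equally or simply through using every tumour is unsettled, but it works either way. So classify once, take each subtype's gene means across all 900, and average them equally, omitting Normal-like if scarce. Subtract that from the original log2 data, reclassify, report those calls, and save the reference for identically processed samples.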